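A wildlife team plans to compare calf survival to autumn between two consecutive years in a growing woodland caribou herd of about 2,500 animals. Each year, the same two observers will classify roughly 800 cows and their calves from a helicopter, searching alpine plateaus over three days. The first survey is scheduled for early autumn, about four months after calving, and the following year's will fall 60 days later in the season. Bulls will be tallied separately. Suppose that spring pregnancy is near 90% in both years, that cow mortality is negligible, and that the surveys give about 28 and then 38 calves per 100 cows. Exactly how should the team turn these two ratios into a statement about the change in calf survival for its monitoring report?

What does each ratio estimate? With single calves and negligible cow mortality, apparent survival from pregnancy is 28/90, or 31%, to four months, and 38/90, or 42%, to six months. These cover different intervals.

Could the gap be sampling noise? Its standard error is √[(0.28 × 0.72 + 0.38 × 0.62)/800], or 2.3 calves per 100 cows. If I assume grouping doubles the variance, a gap of ten remains convincing, although much stronger clustering would weaken it.

Can I call the improvement a minimum, since the second cohort had longer to die? Only if both surveys represent the herd equally well. Keeping the same observers limits classification differences, and mistaking older calves for cows would shrink the gap. But the first survey falls near the rut, when caribou mix on the plateaus, while the second comes after those groups break up and snow may have moved animals into forest.

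How much sorting would produce the whole gap? The odds of a cow having a calf rise from 28/72 = 0.39 to 38/62 = 0.61. Since 0.39/0.61 is about 0.64, calfless cows need only become roughly a third less likely to be found, relative to mothers, or somewhat more allowing for intervening calf deaths. I don't know that this happens, but a herd of 2,500 could supply 800 cows while hundreds remain unseen.

What should the report say, then? I would write: "We observed 28 calves per 100 cows at about four months and 38 at about six months the following year. Because seasonal distribution may have changed which cows were sampled, these surveys do not establish a change in calf survival."

I think improvement is plausible, but am confident that these data cannot set a minimum for it. Since the flights are still being planned, I would move the second to match the first.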